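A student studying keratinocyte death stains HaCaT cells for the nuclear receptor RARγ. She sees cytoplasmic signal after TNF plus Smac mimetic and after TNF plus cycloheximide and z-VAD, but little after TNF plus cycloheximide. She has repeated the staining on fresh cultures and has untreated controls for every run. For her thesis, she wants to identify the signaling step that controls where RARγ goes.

Question 1. Does the requirement for z-VAD with cycloheximide show that caspases specifically regulate RARγ?

It does not. Adding z-VAD changes how cells die, which could release many nuclear proteins together. TNF plus Smac mimetic can release RARγ while leaving RARα nuclear, whereas TNF plus cycloheximide and z-VAD can release both. RARγ staining alone hides that difference.

Question 2. What should she measure next?

The evidence for that contrast is mostly images from different cell types, so she should check it in hers. She should image both receptors under all three treatments with matched labeling and timing, including times before rupture. She then calculates C/(C+N), using integrated cytoplasmic and nuclear intensities minus background, compares shifts with untreated variation, and verifies them by fractionation.

Question 3. What can she conclude?

Where only RARγ moves, release is selective relative to RARα, and single ingredients, inhibitors and genetics can locate the step. Where both move, release is not RARγ-specific. Calling it leakage would require a direct test, such as an inert nuclear reporter.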